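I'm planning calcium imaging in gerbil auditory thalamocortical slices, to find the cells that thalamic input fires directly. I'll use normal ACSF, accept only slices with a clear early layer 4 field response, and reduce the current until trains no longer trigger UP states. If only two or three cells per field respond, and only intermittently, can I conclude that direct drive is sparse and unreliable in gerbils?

Most people would ask whether slicing had severed the pathway, but your early field response shows that input arrives.

My concern is that one response sets the ceiling on a stimulus meant to reveal another. Responses have different thresholds, and whichever needs more can look absent though it works perfectly well. Malaria researchers meet this when using a drug and detergent to release parasite cytosol: a dose that frees their marker can leave other cytosolic proteins behind, for reasons unknown.

Your marker is the UP state. If it comes more easily than direct spiking, you will see a few marginal cells and attribute to gerbils what belongs to your stimulator setting.

In mouse auditory slices, UP states often begin below the current needed for short-latency spikes, so turning down to escape them also loses the directly driven cells. The evidence is limited, and for gerbils this is only a suspicion. Settle it by patching cells while stepping up the current and recording bursts in layer 5.

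Unless reliable, pulse-locked spikes appear well before bursts, use a current that gives UP states on consecutive trials. Then wash in ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate. The bursts should disappear with the early field potential unchanged. When both hold, count responders in that solution over at least nine trials.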